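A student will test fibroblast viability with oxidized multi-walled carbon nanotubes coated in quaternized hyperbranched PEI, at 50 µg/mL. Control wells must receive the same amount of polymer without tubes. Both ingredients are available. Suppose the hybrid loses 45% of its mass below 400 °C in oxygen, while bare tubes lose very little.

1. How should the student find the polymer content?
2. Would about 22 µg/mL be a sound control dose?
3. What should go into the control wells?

Answer 1. Measure nitrogen by elemental analysis in three materials: the washed and dried hybrid, the starting tubes, and the same quaternized polymer used for coating. Ordinary PEI won't serve, because quaternization and counterions shift the nitrogen content. Using the mass percentages, calculate:

Polymer fraction = (N_hybrid − N_tubes)/(N_polymer − N_tubes)

Answer 2. No, because that dose treats all the early loss as polymer. In oxygen, such hybrids lose much more below 400 °C than is explained by their nitrogen-derived polymer content together with the loss from bare tubes. Part of the nanotube carbon probably burns with the coating, which a stable blank cannot rule out. The controls would then receive too much polymer, and the hybrid could look gentler by comparison than it really is. The curve serves only as qualitative evidence of coating.

Answer 3. Multiply the hybrid concentration by the fraction from the first answer. If that fraction were 0.18, the match would be 50 × 0.18 = 9 µg/mL. Dose the controls at the calculated concentration, and describe it as matched to a nitrogen-based estimate.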